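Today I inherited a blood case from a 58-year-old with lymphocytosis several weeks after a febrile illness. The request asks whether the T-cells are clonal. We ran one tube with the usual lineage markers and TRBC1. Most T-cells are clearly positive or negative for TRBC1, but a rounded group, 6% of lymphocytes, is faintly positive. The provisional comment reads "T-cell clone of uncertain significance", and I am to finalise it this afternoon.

That comment sounds cautious, but it still asserts a clone. What is my evidence? I have only faint TRBC1 staining, which is a frequent artefact of using that antibody alone and turns up in benign samples too. If I gate on the faint cells, their uniformity is something I have created myself.

I need to see whether CD2, CD3, CD5 or CD7 picks out a distinct CD4+ or CD8+ population once γδ cells are removed. Then I need a fresh tube containing both TRBC1 and TRBC2, with 200 or more events in that gate. Provided the background cells resolve into two populations, I can divide TRBC2-positive events by TRBC1-positive events. Anything from 0.18 to 5.7 gives me no evidence of restriction, while a value beyond either limit supports it. Persistently weak surface staining would send me to a cytoplasmic stain.

If I cannot run that today, I will replace the comment. I will describe a 6% TRBC1-dim subset that is possibly artefactual and indeterminate for clonality, and recommend dual staining. I have not ruled a clone out either.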